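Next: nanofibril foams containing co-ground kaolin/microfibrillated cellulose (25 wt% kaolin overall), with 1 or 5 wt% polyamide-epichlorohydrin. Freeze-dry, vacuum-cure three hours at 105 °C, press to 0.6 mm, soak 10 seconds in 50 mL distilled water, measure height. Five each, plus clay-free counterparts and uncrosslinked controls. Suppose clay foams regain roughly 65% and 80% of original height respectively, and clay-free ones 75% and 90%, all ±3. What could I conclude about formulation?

Let's start with what makes the height come back. Water enters the flattened foam, swells the cellulose and loosens the hydrogen bonds holding the folded walls together. If the network survives wetting, the pores reopen. Swelling alone could add some height, so we need the uncrosslinked controls. If the resin did nothing, they would match the treated foams and the two doses would match each other. Instead, we have a 15-point dose effect in both series, well beyond the ±3 scatter.

Could kaolin washing out explain the clay deficit? We are measuring height, which the fibril skeleton sets, so shedding loose particles would barely register. We would need to lose enough material to collapse walls or erode the faces by a tenth of the original height. That is unlikely in ten seconds, with the clay entangled in fibrils and held by a cured cationic resin. We would also expect cloudy water, crumbling and probably a smaller deficit at higher resin, whereas the gap is ten points at both doses. More plausibly, rigid platelets and coarser fibrils replace some of the springy nanofibril network.

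So we can conclude that raising the resin from 1 to 5 wt% improves water-triggered recovery by about 15 points, while the kaolin/microfibrillated cellulose blend costs about ten, with no evident interaction. Clay-free foam with 5% resin recovers best, but clay foam with 5% reaches 80%, at least matching clay-free foam with 1%. That makes it a workable filled formulation for this single compression and ten-second soak.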